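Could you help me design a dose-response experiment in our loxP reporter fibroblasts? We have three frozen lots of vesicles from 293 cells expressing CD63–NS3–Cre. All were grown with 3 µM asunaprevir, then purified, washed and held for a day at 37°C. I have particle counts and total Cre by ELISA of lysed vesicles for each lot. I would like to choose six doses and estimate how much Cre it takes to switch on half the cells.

Before choosing doses, make new lots without asunaprevir. Your present lots probably contain Cre that is almost all still attached to CD63, which a total Cre ELISA cannot reveal. Washing and warming, even for three days, gives no appreciable release, so a flat curve could simply reflect tethered enzyme. Uninhibited NS3 appears slow enough to allow both sorting and release during production.

Grow the cells drug-free for 48 hours, isolate at 4°C and freeze at −80°C. Blot for Cre beside an old lot, and calculate free / (free + fusion). Multiply that fraction by total Cre to estimate free Cre, provided the ELISA detects both forms equally. Confirm that the free band resists proteinase K unless detergent is present. This check matters because the approach rests on limited blot evidence.

Then set six threefold dilutions by free Cre, recording particle numbers too. Run them with and without about 50 µM chloroquine, after titrating its toxicity, since endosomal escape may limit activity. Estimate the half-switching dose only if the response actually crosses 50%.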